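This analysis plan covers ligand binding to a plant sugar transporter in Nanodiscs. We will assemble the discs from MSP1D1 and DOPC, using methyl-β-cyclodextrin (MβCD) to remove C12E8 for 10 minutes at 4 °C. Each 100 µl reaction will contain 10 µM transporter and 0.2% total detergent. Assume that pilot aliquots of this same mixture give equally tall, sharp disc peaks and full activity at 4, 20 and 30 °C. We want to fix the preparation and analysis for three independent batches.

Assembly will stay at 4 °C. Temperature deserves thought in this kind of preparation because, when MβCD removes C12E8, DOPC and DOPS form fewer, less uniform empty discs under cooler conditions despite remaining fluid. The usual response is a short incubation at 30 °C. Here, however, the pilot covers the very mixture we will use, and cold matches warm in peak height, peak shape and activity. The coolest adequate temperature is the appropriate choice.

Each batch will be handled as follows.

1. We will combine 10 µM transporter with 80 µM MSP1D1, giving 8 scaffolds per protein. The added DOPC and the buffer will be the same as in the pilot.
2. We will calculate the detergent concentration in mM as 18.6 times its percentage (w/v). The total of 0.2%, which includes C12E8 arriving with the protein and lipid stocks, corresponds to 3.72 mM.
3. We will add one mole of MβCD per mole of detergent, which is 3.7 µl of a 100 mM stock per 100 µl reaction. We will mix immediately and incubate for 10 minutes at 4 °C.
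4. We will spin at 100,000 × g for 20 minutes and run the supernatant through a size-exclusion column in detergent-free buffer, both at 4 °C.
5. We will follow absorbance at 280 nm and pool the transporter-containing disc fractions, using the same collection window for every batch.
6. We will titrate ligand against each pool, subtract nonspecific binding and fit a separate binding curve for each preparation.

The report will give the three dissociation constants, their mean and their spread, with the batch as the unit of replication. All three preparations will go ahead at 4 °C as planned.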